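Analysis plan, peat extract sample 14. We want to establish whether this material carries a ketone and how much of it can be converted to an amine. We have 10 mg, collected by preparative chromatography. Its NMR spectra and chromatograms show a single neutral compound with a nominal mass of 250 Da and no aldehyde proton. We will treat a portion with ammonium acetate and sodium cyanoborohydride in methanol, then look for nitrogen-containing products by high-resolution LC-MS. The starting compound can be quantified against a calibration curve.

We will use a conventional reagent excess at a single dose. A dose series is needed when this reaction is applied to unfractionated natural organic matter. In such mixtures, labeling can peak at an intermediate dose and fall by about half with fivefold more reagent, so a weak signal could mean either too much or too little. Sample 14 is one purified compound. The complex mixture is absent, and we can follow the disappearance of the starting material directly.

1. We will dissolve 2.5 mg, or 0.010 mmol, in 1 mL of anhydrous methanol under argon.
2. We will add 7.7 mg of ammonium acetate, which is 10 equivalents per molecule. Excess ammonium favors the primary amine over the secondary amine. After 30 minutes, we will add 1.3 mg of sodium cyanoborohydride, about 2 equivalents.
3. We will run a reagent-free control and a sample-free blank alongside, with each vial duplicated.
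4. We will stir at room temperature and take aliquots at 0, 24 and 48 hours. Quenching will take place in a fume hood, because acid can release hydrogen cyanide, and the residues will go into cyanide waste.
5. We will analyze the aliquots by positive-mode LC-MS, looking for a new peak 1.0316 Da heavier than the precursor, with the same adduct and charge. We will also check for the alcohol, which is 2.0157 Da heavier and forms by direct reduction.
6. We will calculate the fraction consumed as one minus the ratio of starting compound in the treated vial to that in the control. An amine yield will require its own calibration, because amines and ketones ionize differently.

An amine product absent from the control and blank will support the presence of a ketone, since NMR has excluded an aldehyde. If starting material remains, we will extend the reaction or add more reagent in the ordinary way.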